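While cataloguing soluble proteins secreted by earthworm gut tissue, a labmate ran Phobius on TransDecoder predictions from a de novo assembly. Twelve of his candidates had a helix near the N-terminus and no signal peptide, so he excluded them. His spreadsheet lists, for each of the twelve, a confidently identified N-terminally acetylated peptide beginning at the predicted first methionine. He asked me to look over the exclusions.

Calls like these come from real membrane anchors, or from signal peptides pushed inward when TransDecoder starts a protein too far upstream. The second possibility calls for trimming to the methionine just before the helix and repeating Phobius, but only when the start is in doubt. Here, the acetylated peptides show that all twelve proteins begin where predicted. Phobius therefore saw their true N-termini, and trimming would delete residues that the worm really makes. His exclusions are appropriate, and he can proceed with the catalogue.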